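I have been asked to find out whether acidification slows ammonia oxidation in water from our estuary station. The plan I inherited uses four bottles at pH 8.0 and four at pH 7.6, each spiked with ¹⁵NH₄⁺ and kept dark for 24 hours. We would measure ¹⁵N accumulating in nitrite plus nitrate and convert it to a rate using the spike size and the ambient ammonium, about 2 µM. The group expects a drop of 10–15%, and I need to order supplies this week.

The conversion worries me, because it treats ammonium's ¹⁵N fraction, F, as fixed for a whole day. This community will regenerate unlabeled ammonium while taking up tracer, so what I would get is roughly the true rate × (time-averaged F / initial F). If acidification speeds turnover enough to lower that ratio by an eighth, I will see the expected drop with no change in oxidation.

Four bottles will all share that error. A straight time course will not clear it either, since F can halve, costing nearly 30% of the rate, with r² still around 0.99. I need to change the design.

1. At each pH I will run two sets, one with ¹⁵NH₄⁺ plus unlabeled nitrite and one with ¹⁵NO₂⁻ plus unlabeled ammonium, all additions at 1 µM.
2. At 0, 8, 16 and 24 hours I will measure concentrations and ¹⁵N fractions of nitrite and nitrate, removing nitrite with sulfamic acid before the nitrate analysis.
3. If we can measure ammonium's F at those times, I will divide the ¹⁵N accumulation rate by its time average.
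4. For the nitrite-labeled set, with f as nitrite's mean ¹⁵N fraction over an interval Δt, I will calculate nitrite oxidation = Δ[¹⁵NO₃⁻] / (f × Δt). Then ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation. F never enters this estimate.
5. I will confirm that ¹⁵N leaving nitrite turns up in nitrate, because the equations allow no other nitrite sources or sinks. If ammonium is subsaturating or differs with pH, I will also compare first-order rate constants.
6. I will compare the pH effect between methods. A gap that changes with pH points to a treatment-dependent bias.

Very slow oxidation might barely shift the nitrite pool, so I should test sensitivity first. I will call a modest drop inhibition only if it survives the F correction or the nitrite estimate. Labeled nitrite goes on the order.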